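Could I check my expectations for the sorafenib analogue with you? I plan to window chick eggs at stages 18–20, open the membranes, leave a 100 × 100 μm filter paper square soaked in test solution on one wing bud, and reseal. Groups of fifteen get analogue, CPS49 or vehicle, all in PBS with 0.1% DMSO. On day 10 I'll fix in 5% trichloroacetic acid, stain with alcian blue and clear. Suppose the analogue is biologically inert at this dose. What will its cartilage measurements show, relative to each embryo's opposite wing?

The paper acts as a tiny local reservoir. It releases compound into the tissue beneath it, and whatever diffuses further is greatly diluted, so the opposite wing is effectively untreated. The two wings of an embryo normally grow to very nearly the same size, which lets you cancel out differences in age and growth between eggs. By day 10, alcian blue will show the humerus, radius, ulna and digits clearly enough to measure each one.

With an inert compound, all that's left acting on the bud is the handling, the vehicle and the paper. Could the paper itself stunt the wing? It would have to constrain outgrowth or damage a good stretch of the apical ectodermal ridge. At these stages the bud is roughly a millimetre along its base, so your square spans about a tenth of that. It rests loosely on the surface, where it can't act like a barrier inserted into the tissue, and the bud quickly outgrows it. It also carries only something like a nanolitre or two of 0.1% DMSO, a concentration that cells tolerate well even before it disperses. I can't see that shortening a skeletal element. Your vehicle embryos get the same paper and handling too, so an occasional slip of the forceps wouldn't produce an effect specific to the analogue.

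So I'd expect the analogue-treated wings to match their opposite wings. The humerus, radius, ulna and all three digits should be present and normally shaped, with treated-to-untreated length ratios close to 1.0, scattering by roughly a few percent in either direction. The group should be indistinguishable from vehicle, while CPS49, at an active dose, should give shortened or missing elements on the treated side.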